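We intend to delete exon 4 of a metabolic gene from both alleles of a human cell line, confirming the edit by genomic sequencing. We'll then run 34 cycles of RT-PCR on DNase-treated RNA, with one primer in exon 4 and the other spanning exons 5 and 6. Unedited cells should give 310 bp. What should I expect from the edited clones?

You're letting one number, 310 bp, stand for one gene. Whenever different sources give the same number, their sum gets attributed to the familiar one. Scalp recordings of hearing offer an analogy: the response to a sound's loudness flutter can measure larger when a second rhythm is added, possibly because an overtone lands on the same frequency.

Mammalian genomes contain retrocopies, which are spliced mRNAs pasted back in as DNA. A transcribed copy retaining your primer sites would give 310 bp despite the DNase and junction primer, with clean no-RT controls, and you might throw away good clones. This happens with mouse Rap1a, but I can't say whether your gene has such a copy.

Expect blank lanes only if no transcribed copy matches your primers. Before ordering them, search more than one human assembly with the spliced sequence for intronless matches, including inside other genes' introns. If you find any, put the primers' 3' ends on bases unique to the parent. Should a band persist, clone it, sequence several inserts and match them to their loci.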